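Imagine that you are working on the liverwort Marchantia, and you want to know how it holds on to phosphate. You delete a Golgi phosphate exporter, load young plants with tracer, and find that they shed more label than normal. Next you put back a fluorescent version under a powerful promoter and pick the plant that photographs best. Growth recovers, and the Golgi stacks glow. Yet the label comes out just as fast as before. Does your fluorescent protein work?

You cannot tell from that efflux, because phosphate has two ways out. Remove the exporter, and phosphate apparently stays in the Golgi lumen until it is secreted. Flood the cell with exporter, and a little can end up in the plasma membrane, where it probably releases phosphate directly. Your scintillation counter reads the same either way. Healthy growth does not rule out the second route, and neither does your photograph, since a faint rim is easy to miss beside brilliant dots.

So go back and make the dim plants. Use the gene's own promoter, take at least two independent lines, and confirm that their transcript levels are close to normal. Assay them beside wild type and the deletion, dividing released counts by released plus retained counts. If they match wild type, your protein works.

Then ask separately what excess protein does. Overexpress it in wild type against an empty vector, check sulfate release for general leakiness, and hunt for that rim with an outline stain. Some transporters will show no effect, and nobody knows how much expression is too much, so test your own.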